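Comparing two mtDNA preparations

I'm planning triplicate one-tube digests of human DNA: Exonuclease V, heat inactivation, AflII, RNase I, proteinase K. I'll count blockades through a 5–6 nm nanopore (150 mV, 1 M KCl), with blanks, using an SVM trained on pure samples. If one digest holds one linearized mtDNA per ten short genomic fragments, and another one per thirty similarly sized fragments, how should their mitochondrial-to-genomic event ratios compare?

An intact mitochondrial circle offers Exonuclease V no end to attack, and stays double-stranded through ordinary heat inactivation. By the time AflII opens it, the exonuclease is inactive. RNase I and proteinase K then leave it intact, so it reaches the pore as a roughly 16.6 kb duplex, stable in 1 M KCl.

There it drifts as a large coil until the field captures it, possibly at a quite different rate from a short fragment. That could bias either event ratio severalfold. However, it meets the same conditions and similarly sized competitors in both digests, so this factor cancels between them.

Once threading, it could be misclassified. Missing a fixed fraction of mtDNA largely cancels too, whereas calling genomic fragments mitochondrial compresses the difference. With equal capture, a 1% false-positive rate would reduce threefold to roughly 2.5-fold. Full-length mtDNA gives a far larger integrated blockade than short DNA, so such errors should be uncommon, and your pure samples let you estimate them.

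Expect the one-per-ten digest to give about three times the mitochondrial-to-genomic event ratio of the one-per-thirty digest, perhaps slightly less, although neither event ratio need equal its molar ratio.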